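Anyone checking red cells after an hour with Yoda1 in culture medium might decide that the drug cannot dehydrate them. It can, but the effect emerges at around six hours, against thirty minutes in calcium-rich saline. The medium's lower calcium is probably responsible.

Veterinary laboratories risk a similar mistake when typing Campylobacter by hydrogen sulfide production. Some isolates need five days to blacken the test strip, and the routine three-day reading puts them among the non-producers. Both tests end up measuring promptness when they were meant to measure ability.

**Exercise.**

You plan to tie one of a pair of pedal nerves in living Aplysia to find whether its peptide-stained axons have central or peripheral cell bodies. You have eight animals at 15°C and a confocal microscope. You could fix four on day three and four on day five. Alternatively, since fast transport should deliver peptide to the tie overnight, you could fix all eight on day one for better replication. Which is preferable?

**Solution.** The second design lets a rapid process set the only deadline, and no amount of replication reveals an effect that has yet to begin. The overnight estimate stands where the saline timing stood, and an unchanged nerve is the strip that is still white. Eight such nerves could wrongly suggest that tying has no effect.

Choose the first design. In this animal's esophageal nerve at about 15°C, the wait is three days, with nothing visible at one and variable results at two. Unlike the delayed signals above, this one also differs from the prediction: the segment severed from its cell bodies fades, probably by degenerating, while the connected segment need not brighten.

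Pedal nerves may differ, which is why day five is useful. Tie tightly with 6-0 silk, compare both segments with the untied partner, and look for loss. Central fading points to peripheral cell bodies, and peripheral fading to central ones.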